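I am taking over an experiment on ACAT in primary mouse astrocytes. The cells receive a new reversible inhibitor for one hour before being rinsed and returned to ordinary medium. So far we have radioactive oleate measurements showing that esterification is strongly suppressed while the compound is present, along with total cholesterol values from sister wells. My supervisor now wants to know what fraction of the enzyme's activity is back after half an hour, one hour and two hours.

Ordinarily I would pulse the rinsed cells with oleate, but that would exaggerate recovery. Cholesterol left unused during the block feeds whichever enzyme molecules come free, potentially lifting labeling well above vehicle. Our total cholesterol values cannot correct for such a local buildup.

I'll fix the substrate supply myself. At each time, I'll solubilize triplicate treated and vehicle wells in 2.5% CHAPS, 1 M KCl, 50 mM Tris and 1 mM EDTA with protease inhibitors. Then 10 µL goes into 100 µL of micelles containing excess cholesterol at 1.8 mM, phosphatidylcholine at 11.1 mM and taurocholate at 9.3 mM. After chilling for five minutes, I'll react it with about 10 nmol albumin-bound radioactive oleoyl-CoA for ten minutes at 37°C, extract, and count the ester by TLC. My answer is treated activity divided by matched vehicle activity, both corrected for blanks and protein.

K-604 inhibition withstands this handling, but our compound is untested. I'll first check that unwashed cells yield dose-dependent inhibition, so that I don't mistake dilution for recovery.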